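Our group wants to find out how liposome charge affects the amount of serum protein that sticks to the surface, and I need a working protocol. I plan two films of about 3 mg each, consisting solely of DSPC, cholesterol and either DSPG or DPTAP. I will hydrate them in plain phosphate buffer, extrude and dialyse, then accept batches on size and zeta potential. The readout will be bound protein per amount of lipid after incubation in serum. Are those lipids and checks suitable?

Yes, both suit your purpose. This composition causes trouble when it is used to carry film-loaded calcitriol, because only some 2% of that drug is left after extrusion and dialysis while the particles still look acceptable. In that work you would use DOPC, which retains some 60%, and dose from a drug assay. Your films contain only lipid and your buffer is plain, so there is no cargo to lose and no reason to make that change.

1. Dissolve the lipids and combine them, using the same mole fractions of cholesterol and charged lipid in both formulations. Dry each mixture to a thin film and remove residual solvent.

2. Hydrate at about 65 °C, comfortably above the phase transition of DSPC, and mix until the film has lifted completely.

3. Extrude at that temperature, with the same pore size and number of passes for both batches.

4. Dialyse both against the same phosphate buffer, since pH and ionic strength affect zeta potential.

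5. Measure diameter, polydispersity and zeta potential. Accept the pair if they have similar, narrow size distributions and clearly opposite charges.

6. Incubate equal amounts of lipid with one lot of serum for an hour at 37 °C. Include serum without liposomes to reveal protein carried through the separation, and liposomes without serum to reveal lipid interference in the protein assay.

7. Look for aggregation, especially in the cationic sample, then separate liposomes from unbound protein by size-exclusion chromatography or by centrifugation and washing.

8. Measure protein and lipid in the recovered material, subtract the blanks, and report micrograms of protein per micromole of total lipid. Repeat with independently prepared batches.

Go ahead with the two DSPC formulations, and pass them on size and zeta potential as you proposed.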